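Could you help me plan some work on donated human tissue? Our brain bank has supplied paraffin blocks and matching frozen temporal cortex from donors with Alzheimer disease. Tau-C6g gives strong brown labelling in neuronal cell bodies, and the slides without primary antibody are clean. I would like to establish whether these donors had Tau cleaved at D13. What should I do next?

Move to the frozen cortex. In paraffin sections, Tau-C6g labels even mouse brain without its epitope, and Alzheimer staining can survive preadsorption, so your slides cannot establish cleavage.

Separate about 20 µg of each lysate by SDS-PAGE and probe with Tau-C6g. Use Caspase-6-digested recombinant human Tau as the positive standard. Look for a Tau-sized band that undigested Tau and Tau-knockout brain both lack.

Record blank donors as unresolved, because cleaved Tau from brain can escape detection. Evidence for this assay is limited, so check sensitivity by digesting some heat-cleared donor lysate too.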